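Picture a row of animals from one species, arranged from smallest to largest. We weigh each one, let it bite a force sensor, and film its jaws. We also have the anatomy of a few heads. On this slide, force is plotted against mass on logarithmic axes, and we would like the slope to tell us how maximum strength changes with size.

Who was at a disadvantage? You will probably say the small ones, since they opened widest. But wide compared with what? Their strongest angle may also be wider. Then it could be the giants who underperformed, and one correction curve for everybody would tilt our line the wrong way.

So test every size at several gaps, and standardise for bite direction, contact point and sensor leverage. Next, build a curve from each head. Force equals muscle stress, times volume over optimal fibre length, times the cosine of pennation, times in-lever over out-lever. Stress follows σ exp[−β(1 − L/Lopt)²], with constants from this species or a relative. Fibre length L, pennation and in-lever all change as the jaw rotates.

Now comes the essential move. Fit the angle where L reaches its optimum, Lopt, within each size class, and see whether it trends with mass. Divide each bite by the fraction of maximum on its own curve, and redraw the line.

The evidence for this shift comes from one species, so let your own animals tell you whether it happens, and in which direction.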